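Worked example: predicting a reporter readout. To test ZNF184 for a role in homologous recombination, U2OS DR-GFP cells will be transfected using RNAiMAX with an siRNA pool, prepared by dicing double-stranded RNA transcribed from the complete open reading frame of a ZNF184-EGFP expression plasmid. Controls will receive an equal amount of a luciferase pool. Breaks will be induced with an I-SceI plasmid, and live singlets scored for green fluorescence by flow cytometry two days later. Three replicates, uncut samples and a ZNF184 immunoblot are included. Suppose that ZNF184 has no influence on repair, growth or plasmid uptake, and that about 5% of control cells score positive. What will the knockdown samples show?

DR-GFP contains two inactive copies of the EGFP gene, one interrupted by an I-SceI site and the other truncated. When the cut copy is repaired by gene conversion from the truncated one, the cell gains an intact gene. It scores positive only if that gene's messenger RNA survives and makes enough protein.

A diced pool contains siRNAs from the whole of the double-stranded RNA used to make it. Could this pool silence anything besides ZNF184? Ordinarily, pooling dilutes each sequence's chance off-target effects. Here, however, the template is the complete ZNF184-EGFP open reading frame, so it includes about 720 base pairs of EGFP. Roughly a quarter of the pool will therefore be directed against EGFP, with many different siRNAs matching the repaired reporter's message. That is ample for strong silencing, and the siRNAs will be present throughout the two days in which fluorescence should develop. The luciferase pool has no such match.

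The knockdown samples will therefore show far fewer green cells than the 5% in controls, even though recombination is unchanged. A fall of severalfold, perhaps to around 1% or less, is a rough expectation, with the exact value depending on transfection efficiency and the gate. The remaining positives will probably be dimmer, apart from cells that escaped the siRNA.

The planned checks would not reveal the cause. The immunoblot would confirm ZNF184 depletion, the uncut samples would stay near zero, and all three replicates would agree, making ZNF184 look like a recombination factor.

The pool should be remade from ZNF184 sequence alone, preferably a unique region outside the conserved KRAB and zinc-finger sequences, or replaced with independent synthetic siRNAs. Testing the original pool on cells that constitutively express EGFP would demonstrate the artefact. With a specific reagent, both groups should read about 5%.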